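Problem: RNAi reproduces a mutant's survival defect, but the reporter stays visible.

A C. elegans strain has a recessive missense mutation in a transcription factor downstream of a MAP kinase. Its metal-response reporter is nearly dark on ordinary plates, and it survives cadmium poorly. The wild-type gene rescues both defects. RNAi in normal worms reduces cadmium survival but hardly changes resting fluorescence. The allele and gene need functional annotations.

Blaming weak RNAi and entering "inactive allele of an activator" could get both annotations backward. The factor may repress until signaled, with the mutation preventing its release. Such a gain of function can be masked by wild-type protein. It also shares poor survival with knockdown, because neither state permits induction.

Main check: Grow mutant and wild type on gene-specific RNAi and empty vector, and confirm knockdown. A mutant that lights up was being repressed by its own protein. Record survival separately, as it should improve only toward that of a null.

Confirmation: Obtain two nulls. If RNAi restored fluorescence, you can mutagenize the mutant and sequence bright revertants for stop codons within the gene. Missense/missense and missense/null animals that are both worse than null/null indicate harmful activity.

Normal role: Assay several endogenous targets in nulls and wild type, with and without cadmium. Then remove the factor from a kinase null. Lost induction in the single null, plus restored basal expression in the double, supports a switch. Reintroducing the factor should lower that expression again.

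Limit: This pattern rests on evidence from one gene, so its frequency is unknown. Annotate loss of function if verified knockdown gives no reversion and the allele is never more severe than the null.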